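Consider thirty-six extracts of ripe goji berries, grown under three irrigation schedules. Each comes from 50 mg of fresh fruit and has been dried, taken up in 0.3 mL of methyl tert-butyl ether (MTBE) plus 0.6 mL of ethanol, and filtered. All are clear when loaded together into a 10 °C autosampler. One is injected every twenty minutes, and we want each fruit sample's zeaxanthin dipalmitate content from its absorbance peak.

Start from the detector. The area after waiting t hours is A(t) = R × C × f(t), where R is the response factor, C is the prepared concentration, and f is the fraction still dissolved. Ordinary calibration assumes that f equals one.

Solubility falls on cooling, however, so a clear extract can become supersaturated even with MTBE. If a fraction r separates each hour, then f(t) = (1 − r)^t. Taking r as roughly a tenth, a plausible size for this ester at 10 °C, the vial injected at six hours reads about half its true content.

Because r probably differs among extracts, no single correction will serve. We must bring it to zero, which means holding the tray at 20 °C. Cooling was meant to limit oxidation, so that job passes to 0.1–0.2% butylated hydroxytoluene added during extraction.

The check follows from the same equation. For small losses, A(t) ≈ A(0) − A(0)rt. Hourly injections of the most concentrated extract over twelve hours therefore give a line whose 100 × slope / intercept is the hourly percentage drift, which should be near zero.

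Crystallization is an inferred mechanism. Recovery after warming and mixing a chilled vial would support it.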